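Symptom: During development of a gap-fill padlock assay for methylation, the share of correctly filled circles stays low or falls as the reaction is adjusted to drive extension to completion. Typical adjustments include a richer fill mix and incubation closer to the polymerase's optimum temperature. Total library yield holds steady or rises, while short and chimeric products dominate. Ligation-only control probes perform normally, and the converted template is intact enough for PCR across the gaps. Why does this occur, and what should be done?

The likeliest cause is that pushing extension favours the wrong products. More dNTPs, more enzyme and warmer incubation may let the polymerase extend misbound probes or displace the ligation arm, leaving a flap that the ligase cannot seal. Even polymerases described as non-displacing can do this. Empty circles and chimeras then take over the PCR, which keeps total yield looking healthy. Ligation-only controls pass because they need no correctly terminated extension.

Make the fill gentler. With Stoffel fragment and Ampligase, start at 5 to 50 nM dNTPs for 16 hours near 50°C. That is far below the polymerase's Km, but filling hundreds of gaps consumes only femtomoles. Other labs succeed with much more, so check by titrating 5, 50 and 500 nM alongside your current level, at 50 and 53°C, adding 1 and 10 µM for other enzymes. Also try fivefold less polymerase. Keep ligase plentiful and present from the start. Expect an optimum, because too little nucleotide leaves long gaps unfinished. Judge by the fraction of reads with correct inserts, unique on-target molecules and targets covered, with a no-template reaction to identify background. Even then, only about half of an unbalanced panel may be usable.

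If lowering the temperature alone helps, the AT-rich ligation arms may also be melting, and longer arms should help. If neither change works, check that the polymerase lacks 5′ nuclease activity, which can remove the arm's phosphate, and that it tolerates uracil, since many proofreading enzymes stall on converted DNA. Hemo KlenTaq or Stoffel fragment suits both requirements.

Should short products persist, reduce the probe concentration, remove the probes that generate most of them, and size select the library before sequencing.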